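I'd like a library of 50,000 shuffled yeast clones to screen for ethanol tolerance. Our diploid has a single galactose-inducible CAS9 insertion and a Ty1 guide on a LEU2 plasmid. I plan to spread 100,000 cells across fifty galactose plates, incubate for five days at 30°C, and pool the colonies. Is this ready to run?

To enter your library, a cell has to found a colony while expressing something destructive. Such a step tends to recover cells in which the destructive part is gone. Cloners meet this when a bacterial antiviral system comes back riddled with inactivating mutations, possibly because working copies harm the host.

Your costly cargo is CAS9. Expect only around 0.1% survival, or about a hundred colonies, most without the gene. Unlike broken plasmids, though, these are useful. Cutting probably drives the loss of CAS9, and survivors carry roughly three alterations apiece, not counting aneuploidy. What you would sacrifice is nearly all of the library's size.

The extra days buy little, because two to four hours of induction gives about the same yield per clone with over 75% survival. Change the plan to three hours in galactose, then plate on glucose, which should meet your target. Remove the guide plasmid before screening, keep clones whether or not they retain CAS9, and sequence a small batch first, since your background may behave differently.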